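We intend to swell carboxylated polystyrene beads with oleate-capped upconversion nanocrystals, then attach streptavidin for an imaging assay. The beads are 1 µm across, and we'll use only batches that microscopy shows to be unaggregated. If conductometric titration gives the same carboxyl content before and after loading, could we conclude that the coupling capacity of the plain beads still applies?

Many people would first ask whether clumping hides surface area, but your microscopy covers that. My question is whether a steady total means that the part you need is steady. A measurement that gathers several populations together overstates each, and can stay flat while one dwindles. In cell extracts, for instance, a reagent used to capture free cysteine also pulls it out of a bound form, so a real fall in free cysteine can go unseen.

For you, the free pool is the carboxyls that an amine can reach, and titration may add in both covered carboxyls and oleate. Equal readings would therefore not show equal capacity, and you might later blame good streptavidin for a poor coating. Oleate-capped quantum dots collect on the outside of such beads, probably by binding carboxyls, and can reduce coupling to around a third even with a raised titration. Your crystals have the same coat but a different core, so this is only a suspicion.

To settle it, compare loaded, plain and solvent-swollen beads using a reporter that you can attach and cut off. Give 5 mg of each an hour in EDC/sulfo-NHS at pH 5, then saturating N-APPA overnight at pH 8. Wash, cleave with 4 mM TCEP for 45 minutes, and read the supernatants at 343 nm. Blocking by the crystals should show as a lower yield than either control. Whichever way it falls, optimize streptavidin with the loaded beads' figure as your upper bound.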